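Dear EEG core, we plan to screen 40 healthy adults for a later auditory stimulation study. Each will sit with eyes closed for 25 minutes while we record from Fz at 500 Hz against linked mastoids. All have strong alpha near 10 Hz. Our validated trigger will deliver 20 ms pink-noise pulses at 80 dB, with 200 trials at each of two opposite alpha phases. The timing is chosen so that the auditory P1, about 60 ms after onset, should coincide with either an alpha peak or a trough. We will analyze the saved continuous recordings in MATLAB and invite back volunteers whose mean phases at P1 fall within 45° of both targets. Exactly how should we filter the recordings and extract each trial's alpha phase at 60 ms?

Can I simply band-pass at 8–12 Hz forward and backward, then read the Hilbert phase at 60 ms? That works if the surrounding signal is ongoing alpha. Here, an 80 dB pulse evokes a P1–N1–P2 complex that is prominent at Fz against mastoids and contains alpha-band energy. The filter would spread it backward, potentially pulling both conditions toward one phase and failing correctly targeted volunteers.

Would strong alpha or 200 trials protect me? Strong alpha reduces the bias, but may be weaker frontally, and averaging cannot remove a stimulus-locked error. A causal filter evaluated at 60 ms still admits early evoked activity.

Could I subtract the response averaged across both conditions? Only if it is the same at both phases, which your later study presumably questions.

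Can I instead predict from before the sound? Over 60 ms, a 1 Hz frequency error adds 360 × 1 × 0.060 = 21.6°, so individual frequency matters, but the projection is short enough to be useful.

I would therefore estimate the phase alpha would have reached without the pulse. Cut the unfiltered recording from −1000 to −2 ms relative to acoustic onset, reject artifacts, and detrend each segment. Apply no band-pass, since a sinusoidal fit provides the frequency selection. Take each volunteer's alpha frequency f from the segments' averaged, zero-padded spectrum.

For each trial's last 200 ms, with column vectors x for voltage and t for seconds from onset, fit b = [cos(2*pi*f*t), sin(2*pi*f*t), ones(size(t)), t]\x. The phase is 2*pi*f*0.060 - atan2(b(2),b(1)), with zero at the peak and pi at the trough. Apply your 45° criterion to angle(mean(exp(1i*phase))) for each condition.

How sure am I? I am confident this excludes the pulse's own response, and moderately confident most volunteers will pass. I would space pulses at least 1.5 seconds apart to limit carryover, and interleave silent triggers, where ordinary zero-phase filtering and Hilbert phase can check the projection.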